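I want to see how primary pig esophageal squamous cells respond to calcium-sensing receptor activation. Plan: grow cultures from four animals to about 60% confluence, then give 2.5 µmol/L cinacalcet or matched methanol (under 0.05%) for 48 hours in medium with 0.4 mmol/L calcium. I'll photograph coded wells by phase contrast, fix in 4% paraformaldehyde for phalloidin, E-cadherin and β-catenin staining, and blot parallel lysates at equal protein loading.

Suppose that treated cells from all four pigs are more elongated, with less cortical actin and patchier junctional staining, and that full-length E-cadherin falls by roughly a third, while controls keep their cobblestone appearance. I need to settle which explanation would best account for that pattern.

Your cells start in enough calcium to build cadherin junctions, though with little receptor stimulation. Could 0.4 mmol/L calcium, or the methanol, loosen those junctions unaided? The controls experience both, along with the same washes and fixation, and stay cobblestoned, so neither explains the difference.

Within minutes of dosing, cinacalcet enters the membrane and sensitises the receptor to the available calcium, which is plausible at 2.5 µmol/L even in this medium. Over hours, calcium and Rho-family signalling can reorganise cortical actin, and poorly anchored E-cadherin can be internalised or cleaved. Cinacalcet also accumulates in lysosomes as a lipophilic amine, so stress is possible over two days. However, injury sufficient to explain this pattern would more likely bring vacuoles, rounding and detachment than elongation. Your live photographs would reveal that, and they also show that the shape change precedes fixation.

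The best explanation is cinacalcet-induced remodelling of actin and adherens junctions, most likely through the calcium-sensing receptor, with E-cadherin loss and β-catenin redistribution. The pattern alone does not establish a full epithelial-to-mesenchymal transition or distinguish cleavage from reduced synthesis. Blockade by receptor knockdown would confirm the receptor's role.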